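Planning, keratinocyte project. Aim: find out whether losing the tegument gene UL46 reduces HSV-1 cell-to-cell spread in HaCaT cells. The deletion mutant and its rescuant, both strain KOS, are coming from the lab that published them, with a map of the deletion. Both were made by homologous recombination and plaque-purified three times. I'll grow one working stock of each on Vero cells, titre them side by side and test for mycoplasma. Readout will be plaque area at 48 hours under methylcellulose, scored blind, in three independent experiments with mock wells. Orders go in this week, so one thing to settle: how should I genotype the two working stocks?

My first thought is PCR across the deletion, plus a primer pair inside it. With the map, that would catch swapped tubes and rescuant contaminating the mutant. But I want to attribute a difference in plaque area to UL46, so I need to consider what else these genomes picked up on their way here.

Each virus went through recombination and then three single-plaque bottlenecks. HSV-1 stocks are mixtures of variants, and picking a plaque fixes whatever that founder happened to contain. Assuming the rescuant was made from the mutant, changes already fixed in the mutant should be shared, which is the point of having it. However, anything acquired during rescue or its purification belongs to the rescuant alone. Purifying three times makes each virus uniform without making the pair identical.

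Then there is my own expansion on Vero cells. One passage is unlikely to fix something new, but it could enrich a variant already present. Would I notice? A strongly syncytial variant would be obvious, but a change in gE or gI could reduce spread in HaCaT cells while leaving Vero titres respectable. Matching titres only equalises the input. Blind scoring and three experiments won't help either, since every repeat draws on the same two stocks and would reproduce the same error.

The deletion might also disturb neighbouring UL47, whose transcript shares its end with that of UL46. The map lets me judge that already, so the unresolved risk is elsewhere in the genome, where local PCR sees nothing. Too many genes affect spread to check individually, and two genomes of about 152 kb cost little beside months of plaque assays.

I'll order short-read whole-genome sequencing of both working stocks, using DNA from nuclease-treated virions, and compare them directly, including minority variants, before starting. That also confirms the deletion and its repair. They will probably match where it matters, but I'm not sure enough to rest the whole conclusion on it.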